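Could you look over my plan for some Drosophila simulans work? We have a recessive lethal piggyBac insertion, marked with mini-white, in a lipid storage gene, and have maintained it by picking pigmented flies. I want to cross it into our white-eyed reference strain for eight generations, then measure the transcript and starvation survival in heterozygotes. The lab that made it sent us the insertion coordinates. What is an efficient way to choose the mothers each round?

The usual practice is to take the females with the strongest eye colour, but colour only shows that mini-white is somewhere in the genome. If your stock holds an unrecorded second insertion, the two can separate during your crosses. Pigment depends on insertion site and copy number, so yours could be the faint one. Picking dark eyes could then discard it, while pooling all coloured flies would give a mixture. Lethality is no safeguard, because each insertion may kill homozygotes.

I would proceed as follows.

1. Use the coordinates to design a junction PCR, with one primer in piggyBac and one in the adjacent gene. Add a reaction within the transposon and a genomic control. Test all three on the donor and reference strains.
2. In each generation, compare eyes among flies matched for age and sex.
3. When shades differ, found a separate line from every shade, including the faintest. Let the founders breed, then extract their DNA. This step matters most, because you cannot test a class you have thrown away.
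4. Continue with junction-positive lines. A fly with the internal product but no junction product has an insertion elsewhere. If no line is positive, return to the donor stock.
5. Positive flies may still have both insertions, so keep crossing until carriers yield one pigmented shade, then repeat the PCR.
6. Measure mRNA and starvation survival against white-eyed siblings, keeping any second-insertion line as an extra control.

A real heterozygote may lose only a quarter of its transcript. That is −log2(0.75), or about 0.4 cycles, so plan on around six biological replicates. A wrong line can even show raised expression.

The evidence for this problem is narrow and comes from D. melanogaster, so let PCR decide which shade is right. Excluding tightly linked or similarly coloured insertions requires copy-number measurement or mapping.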